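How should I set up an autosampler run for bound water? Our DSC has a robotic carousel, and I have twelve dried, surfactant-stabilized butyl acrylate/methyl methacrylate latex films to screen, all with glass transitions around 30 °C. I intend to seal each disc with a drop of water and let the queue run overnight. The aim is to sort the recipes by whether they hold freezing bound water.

Most people would add the drop and program a few thermal cycles to even things out. These films absorb water over days, though, so cycling cannot replace soaking. Prompt scans miss the freezing bound water peak and understate total bound water.

Weigh the discs dry, immerse them in excess water for about a week, and reweigh at loading to get total water. Program 60 to −60 °C at 5 °C/min and look near −45 °C on cooling. Report each disc's soak time, and book the carousel for next week.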